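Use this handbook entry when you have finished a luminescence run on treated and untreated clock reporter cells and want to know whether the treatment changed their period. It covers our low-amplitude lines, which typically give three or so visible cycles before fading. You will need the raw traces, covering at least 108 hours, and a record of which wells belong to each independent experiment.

1. Give every trace five separate period estimates: a damped cosine fit and the mean peak, trough, rising mean-crossing, and falling mean-crossing intervals. Shape changes in weak rhythms move these differently, so a single estimator can give a significant effect that another reverses.

2. Feed all five the same data, so that differences reflect the estimator. Drop spikes and the first 12 hours, subtract a centered 24-hour average, smooth over three hours, and keep hours 24 to 96.

3. Report how many traces are rhythmic, because flat controls provide no reference. After exponentially detrending raw data, test the circadian spectral peak against a 1/frequency² background.

4. Test each estimator on its own, since pooling hides disagreement. Use 10,000 within-experiment permutations and Bonferroni correction.

5. Show all five effects so readers can judge them. State a direction when signs match, mark a solitary effect tentative, and write "unresolved" when significant effects conflict.

6. Confirm with longer recordings or another reporter. Experience with these conflicts is limited, and no estimator has earned the deciding vote.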